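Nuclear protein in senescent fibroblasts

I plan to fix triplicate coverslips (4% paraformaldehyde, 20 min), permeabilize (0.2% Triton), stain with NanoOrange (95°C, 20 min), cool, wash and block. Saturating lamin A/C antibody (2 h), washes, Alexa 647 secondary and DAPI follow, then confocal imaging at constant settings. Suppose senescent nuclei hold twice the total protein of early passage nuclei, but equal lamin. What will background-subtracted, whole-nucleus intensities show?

I start from what NanoOrange was made for, which is protein in solution. It relies on heat and detergent exposing and coating the polypeptide, creating a hydrophobic environment where the dye fluoresces roughly in proportion to protein mass. Does a fixed nucleus offer that? Its proteins are crosslinked, but they remain accessible after Triton and can still bind detergent and dye. Much of the competing membrane lipid has been extracted, and nucleic acids contribute little.

The solution assay never involves washing, so I wonder whether a noncovalent dye will last through immunostaining. Some may leave, but a dense, immobilized mesh of denatured protein should favour retention of a hydrophobic dye in aqueous buffer. Losing the same fraction from both samples also preserves the ratio. To erase a twofold difference, senescent nuclei would have to retain half as much dye per unit protein, or both signals would have to sink to background. Neither seems likely with identical handling.

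Then I consider whether 95°C would ruin the lamin measurement. After fixation, that treatment resembles ordinary antigen retrieval, and the crosslinked lamina is robust. Any change in epitope availability should be similar in both groups, and the antibodies and Alexa 647 arrive after cooling.

Finally, senescent nuclei are usually larger and flatter, so I need whole-nucleus intensity to mean signal summed through the nuclear volume. A single section or mean pixel value reflects concentration and could hide much of the increase.

With intensities integrated over the z-stack, using a mask that includes the nuclear rim, I expect senescent nuclei to show about twice the NanoOrange signal and about the same lamin A/C signal as early passage nuclei. The NanoOrange to lamin ratio should therefore roughly double, even if lamin looks dimmer per pixel in the enlarged nuclei.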